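Nerve branches on the flight muscles of ageing mutant flies can actually lengthen while their synapses decay. I read that the usual stain labels nerve membrane whether or not the synapses are intact, so a failing nerve still makes a handsome picture.

My other reading concerned heating canadine to obtain berberine. Most of the starting material goes while little product has yet appeared, probably because it pauses in half-oxidised forms. The mechanisms are unrelated, but both readouts leave a requirement untested and so look too good.

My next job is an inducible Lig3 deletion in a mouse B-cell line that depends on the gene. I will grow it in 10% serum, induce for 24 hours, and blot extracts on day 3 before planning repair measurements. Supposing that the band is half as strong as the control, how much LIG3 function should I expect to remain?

Answering "half" would be like counting synapses from membrane, or berberine from lost canadine. The antibody never tests catalysis, so there could be far less, and I might wait for further depletion until the cells die. In chicken DT40 cells, plasmid joining can be nearly undetectable by days 2 to 3 while the band persists. That is unexplained and inconsistent across labs, so for mouse it is only a suspicion.

To settle it, I will assay whole-cell extracts daily, using 0.5 to 2 µg with 50 ng of cohesive-ended linear plasmid for an hour at 25°C, against diluted control extract. In DT40 this mostly measures LIG3, although LIG1 and LIG4 contribute in living cells. I will check that here with ligase-deficient extracts. Scoring apoptosis alongside, I will place the repair measurements after activity bottoms out and before death begins, even with a visible band.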